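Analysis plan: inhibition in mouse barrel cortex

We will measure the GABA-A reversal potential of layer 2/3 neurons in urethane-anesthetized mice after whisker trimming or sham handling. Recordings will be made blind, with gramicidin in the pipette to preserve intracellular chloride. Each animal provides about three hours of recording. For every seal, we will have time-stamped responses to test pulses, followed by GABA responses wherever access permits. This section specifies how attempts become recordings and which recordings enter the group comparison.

These data arise as gramicidin inserts into the sealed membrane and lowers series resistance (Rs). With a warm, fresh, concentrated solution, a successful patch goes from roughly a gigaohm to roughly 50 MΩ within about 10 minutes. Patches still above 100 MΩ at that point reportedly never become usable. The 30–60 minute allowance common in slices would therefore cost us an extra 20–50 minutes per failure.

1. Just before recording, we will warm the internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. We will vortex for 40 seconds, sonicate for 20 seconds, and back-fill.
2. Timing will begin at gigaseal formation, with responses to −10 mV steps logged every 30 seconds.
3. Rs in MΩ will be 10 divided by the transient peak in nA. We will average the estimates from the measured peak and an exponential fit extrapolated to step onset.
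4. Acquisition will begin when Rs plateaus below 100 MΩ. **Any attempt above 100 MΩ at 10 minutes will end, even if Rs is drifting down, and we will take a new pipette.**
5. Rapid access alone will not exclude a cell. We expect reversal near −80 mV and will treat a sudden, lasting shift toward 0 mV as rupture. A deliberate final break-in should produce that shift in intact patches.
6. Online compensation will remain off because large in vivo current fluctuations can promote rupture. We will correct offline using Vm = Vcommand − 0.9 × I × Rs.

The deadline rests on limited experience in one laboratory, so we will plot Rs against time for all early attempts, including failures. If most fail, we will first remake the solution. If successes cluster near 10 minutes, we will follow a few slow patches further and extend the limit only if they yield usable recordings.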